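Drug screens on stem cell clusters are meant to find compounds that alter blood vessel growth. The clusters build similar networks with or without added growth factors, probably because they make their own. Yet a compound can abolish vessels when the factors are supplied and spare them otherwise, so screeners need both media.

Neuroscientists face something similar with a peptide that unhooks a sodium channel from its anchor. It seems inert in resting sensory neurons but reduces current in sensitized ones, probably because these send extra channels to the surface, where they need anchoring.

In both cases, a blank result may describe the circumstances more than the thing tested.

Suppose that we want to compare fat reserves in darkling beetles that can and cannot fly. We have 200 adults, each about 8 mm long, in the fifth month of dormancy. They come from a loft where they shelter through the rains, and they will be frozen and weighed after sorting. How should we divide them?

Any sorting test has to make an idle animal show what it can do, and abilities go unseen when nothing calls on them. Flight corresponds to the drug's effect, and the dormant beetle to the resting neuron. The equivalent of the growth factors is probably a motive for leaving. Without it, good fliers would land in the flightless group and blur the comparison of fat.

The analogy cannot name the motive, which comes from natural history. Dormant darkling beetles may ignore the customary toss into the air, as well as light and food, but they still flee wetness.

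Set an earthen tile in a plastic tray, clear of the walls, and add water until it is half covered. The wet surface encourages departure, and the moat blocks walking. Work inside a net cage, placing about 20 beetles on the tile at a time, with a fixed cutoff beyond the slowest takeoff in a pilot. Keep any that enter the water separate. Label those that take off as fliers and the remainder as "no flight seen", since nobody knows how many capable beetles stay put.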